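It is easy to misassign every peak in a neuromelanin extract to that brain pigment. Because it barely dissolves, trace compounds carried with it look prominent by NMR. A solvent blank never contains them, so they pass as genuine.

In microscopy, protein on a clathrin-coated membrane pit can seem to occupy an adjacent pit, a caveola. Randomising positions removes the adjacency, so the overlap beats chance. Both controls omit the neighbour that supplies the signal.

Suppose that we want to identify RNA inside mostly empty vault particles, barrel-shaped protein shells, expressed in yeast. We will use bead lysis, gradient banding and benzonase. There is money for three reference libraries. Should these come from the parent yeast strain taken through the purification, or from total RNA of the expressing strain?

Contents are again being inferred from a mixed sample, where nearby material inflates the target's share.

| Target | Neighbour | Inadequate reference |
|---|---|---|
| Pigment | Trace compounds | Solvent |
| Caveola | Clathrin rim | Random positions |
| Vault | Complexes banding nearby | Total RNA |

Against total RNA, a transcript that simply purifies well would appear selectively packaged.

Reovirus preparations can contain cellular RNA that resists organic extraction, CsCl and benzonase without capsids. Yeast may behave similarly, and the parent strain will test that, so choose it. Match cell numbers and every processing step, and collect exactly where the vaults band, even if the tube looks empty. Treat RNAs as candidate cargo only when significantly enriched over this fraction, starting at eightfold.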